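A tube of dye-labelled virus-like particles can glow brightly although few of those particles are visibly labelled. Cell-derived vesicles, purified along with them, can take nearly all the dye. Imaging the particles individually reveals who carries it.

Likewise, an ordinary antibody assay for the blood protein ANGPTL3 counts both the three-chain assemblies that inhibit a lipase and the apparently inactive single chains. Read as active protein, the result is much too high. In both cases, the signal has more sources than its name admits.

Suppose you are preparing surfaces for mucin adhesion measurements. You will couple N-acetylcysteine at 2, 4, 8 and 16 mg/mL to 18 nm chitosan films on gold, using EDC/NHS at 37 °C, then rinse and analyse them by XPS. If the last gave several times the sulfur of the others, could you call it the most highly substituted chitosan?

Total sulfur also has more than one source. Grafted thiol corresponds to the labelled particles or active assemblies, and thiol on gold to the vesicles or single chains. Substitution would be overstated, and adhesion attributed to the wrong surface.

Unlike those bystanders, however, excess thiol appears to dislodge the film as it binds the metal. A sulfur jump may therefore mark coating loss, and a more selective sulfur reading is insufficient. Establish integrity first.

1. Include buffer-only and EDC/NHS-only controls, and confirm pH near 6.5 after all additions.
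2. Measure dry thickness and Au 4f. Expect roughly 0.4 atomic percent gold or less from intact films.
3. Reject films thinner than the buffer-only control. Thinning and rising gold begin before gold-bound sulfur is detectable.
4. Reject films with gold thiolate near 162 eV. Never calculate substitution from damaged films, even after subtracting it.
5. For the remainder, multiply total sulfur by the 164 eV area fraction, and adopt the lowest concentration at which this levels off.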